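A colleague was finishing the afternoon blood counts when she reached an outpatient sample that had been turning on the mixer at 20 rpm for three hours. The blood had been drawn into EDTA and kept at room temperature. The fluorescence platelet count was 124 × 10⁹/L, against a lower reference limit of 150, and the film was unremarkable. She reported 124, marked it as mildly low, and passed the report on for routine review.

Platelets in citrate or magnesium sulfate clump during continuous rotation, so those tubes lose around 30% of their count in three hours, while EDTA counts barely move. Had this been citrate, we would have divided the dilution-corrected result by 0.70 and suspected a normal count. Her tube contained EDTA, however, and nothing on the film suggests that this patient's platelets clump in it. The time on the mixer therefore does not explain the result, and adjusting upward would hide a real finding. Release 124 × 10⁹/L as mildly low, just as she proposed.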